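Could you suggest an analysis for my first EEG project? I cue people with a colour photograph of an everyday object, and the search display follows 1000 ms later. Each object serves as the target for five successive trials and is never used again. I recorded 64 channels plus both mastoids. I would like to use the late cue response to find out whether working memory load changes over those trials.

The standard choice is the parietal late positive component, where higher voltage means greater load, but photographs can reverse that reading. They can elicit a frontocentral negative slow wave, so voltage rises as repetition weakens it.

Start with the mastoid-referenced average of all presentations. Look at Fz, Cz and Pz individually and map 475–700 ms. If the activity is negative, sustained and frontocentral, extract signed Cz means for that period. Later minus first, when positive, indicates weakening. Keep separate N2 (200–250 ms) and N400 (350–450 ms) scores. Evidence is limited, so verify load claims against behaviour.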